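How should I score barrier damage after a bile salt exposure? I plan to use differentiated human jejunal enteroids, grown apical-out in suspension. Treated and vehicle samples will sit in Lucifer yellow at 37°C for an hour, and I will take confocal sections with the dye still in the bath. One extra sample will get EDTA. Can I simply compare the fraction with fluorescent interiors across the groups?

Yes, you can, because your enteroids are apical-out. In that orientation they do not accumulate Lucifer yellow. Intact ones keep it out for at least 90 minutes, which covers your hour, and they admit it once EDTA opens their junctions.

Counting fluorescent interiors goes wrong with differentiated, basal-out human jejunal enteroids in suspension. Those collect the dye at 37°C while their junctions are intact, so they have to be washed and judged on whether they hold it. Results on that behavior differ between labs, and you would need to check it with and without EDTA if you ever changed orientation.

For your experiment, confirm polarity by staining a fixed sample for actin or ZO-1. Leave the live enteroids in dye and image all groups with the same settings. Check that the vehicle group stays dark and the EDTA group fills, then divide the number of filled enteroids by the number examined in each group. Go ahead and score exclusion, reading extra filling after bile salt as barrier damage.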